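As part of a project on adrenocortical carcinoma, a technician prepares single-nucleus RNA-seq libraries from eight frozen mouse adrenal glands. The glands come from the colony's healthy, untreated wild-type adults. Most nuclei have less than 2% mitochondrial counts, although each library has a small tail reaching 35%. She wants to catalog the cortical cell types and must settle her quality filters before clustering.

**1. These glands came from healthy, untreated mice. Why does that matter?**

Mitochondria-rich nuclear profiles deserve special protection when tissue was dying in the body, as in a necrotic carcinoma. There they may include much of the malignant population, which justifies a ceiling of around 50% followed by tissue checks. Her glands are normal, whatever the wider project concerns, so ordinary strict filtering applies.

**2. Which settings should she use?**

She should correct ambient RNA, eliminate doublets, and set floors near 500 UMIs and 300 genes, tuned to each library. Next she calculates 100 × mitochondrial UMIs / total UMIs and rejects nuclei above about 5%. She can then normalize, cluster and assign cortical zones by their markers.

**3. How should she interpret the tail reaching 35%?**

Nuclei contain no mitochondria, so the likeliest sources are attached cytoplasm and debris from isolation. Removing this small tail should cost her little. She should log the losses for each gland and revisit the preparation if one stands out.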